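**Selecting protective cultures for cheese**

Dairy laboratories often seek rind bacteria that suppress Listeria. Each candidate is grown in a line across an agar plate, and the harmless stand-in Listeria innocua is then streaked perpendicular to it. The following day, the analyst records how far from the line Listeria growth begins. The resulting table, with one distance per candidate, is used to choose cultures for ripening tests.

A distance of zero does not establish inactivity, because an indicator can flourish beside a producer yet fail farther out. Klebsiella pneumoniae can do this against Streptomyces on ISP7 agar. Whether dairy organisms do must be checked on the plate.

Swab a 0.5 McFarland suspension evenly onto test plates and matching producer-free controls, then compare the streaks from end to end. Measure every affected stretch as end distance minus start distance, summing bare and thinned lengths separately. Report no activity under these conditions only if the whole streak resembles its control.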